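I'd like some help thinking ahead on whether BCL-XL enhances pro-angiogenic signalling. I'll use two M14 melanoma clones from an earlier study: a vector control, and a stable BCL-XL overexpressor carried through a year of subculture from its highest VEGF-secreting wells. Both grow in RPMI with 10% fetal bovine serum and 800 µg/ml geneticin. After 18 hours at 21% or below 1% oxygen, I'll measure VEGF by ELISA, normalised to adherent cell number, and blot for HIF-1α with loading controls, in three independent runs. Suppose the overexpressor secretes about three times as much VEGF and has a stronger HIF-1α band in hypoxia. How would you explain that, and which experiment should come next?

The detail that stands out is that the overexpressor was carried for a year from its highest VEGF-secreting wells. It has been selected for the very outcome you want to measure, and nothing you describe suggests that the control was treated likewise.

That could account for the whole result. Melanoma subclones can differ severalfold in VEGF secretion without any transgene, and repeatedly choosing the best secretors enriches any heritable cause, pushing in exactly the direction you expect from BCL-XL. The stronger HIF-1α band is not independent support, because HIF-1 drives VEGF transcription, so selecting for VEGF can readily select for a stronger hypoxic response. Shared medium and normalisation to cell number do not remove this bias, and three runs only show that these two clones differ reproducibly.

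I would read the result as showing that this clone accumulates more HIF-1α in hypoxia and secretes more VEGF, plausibly as a consequence. BCL-XL might contribute, but this comparison cannot separate its effect from the clone's history.

The next experiment should change BCL-XL without selecting on VEGF. Make several independent polyclonal pools of parental M14 cells carrying doxycycline-inducible BCL-XL, and use them at early passage. Compare each with and without induction, including empty-vector pools with and without doxycycline. Confirm expression, then repeat the 18-hour exposures at both oxygen levels, measuring VEGF, HIF-1α and viability. Alongside this, reduce BCL-XL in the existing overexpressor towards control levels with two independent siRNAs, checking that any fall in VEGF is not simply due to cell death.

If induction raises VEGF and HIF-1α, and knockdown lowers them, you have good evidence that BCL-XL is responsible, and HIF-1α stability becomes worth investigating. If neither manipulation changes them, clonal selection is the likely explanation for the threefold difference.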